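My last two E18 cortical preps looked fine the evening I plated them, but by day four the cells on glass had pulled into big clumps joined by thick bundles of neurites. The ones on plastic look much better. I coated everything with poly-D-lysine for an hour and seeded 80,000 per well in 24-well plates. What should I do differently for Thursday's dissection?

The neurons are most likely failing to grip the glass. Since the same cells do well on plastic, I'd change the coverslip preparation and keep your dissection and density as they are.

Start by cleaning the glass, because manufacturing residue prevents even coating. By Tuesday, soak the coverslips overnight in 1 M HCl at 50 to 60 °C. Wash thoroughly in ultrapure water, sterilize in ethanol and dry in the hood. If time is short, a few minutes in a plasma cleaner just before coating also works.

On Wednesday, coat overnight with fresh 0.1 mg/mL poly-D-lysine in 0.1 M borate buffer, pH 8.5, since an hour is often marginal on glass. Use a polymer of at least 70 kDa, and push down any floating coverslips. On Thursday, rinse three times with sterile water, as free polymer is toxic, and leave them in plating medium in the incubator while you dissect.

Include a few coverslips prepared the old way, plus some with 5 µg/mL laminin applied for two hours over the new coating. By day four you should know which is best, with plastic as your reference. If all the glass still clumps, switch to German borosilicate coverslips or try polyethyleneimine coating. If this prep has to yield images, plate some cells in optical polymer-bottom dishes as insurance.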